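Read trimming is meant to remove unreliable ends from RNA sequencing reads before software assembles them into transcripts. Gentle trimming suits the assembler Trinity, but can cost SOAPdenovo-Trans many genes, probably because leftover errors disturb it more. Giving both the same gently trimmed reads handicaps one.

Some electronic sensors rely on DNA strands that refold when they bind a target. At certain temperatures a strand binds but produces no signal, probably because its unbound shape has changed. A screen at one temperature can reject it. In each example, uniform treatment is unequal because the candidates have different requirements.

Exercise

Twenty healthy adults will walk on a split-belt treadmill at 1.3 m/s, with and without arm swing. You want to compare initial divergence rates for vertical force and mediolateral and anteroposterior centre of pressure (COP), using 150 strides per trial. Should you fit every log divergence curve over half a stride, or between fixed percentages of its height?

Solution

The first option applies one duration to three kinds of signal, and so favours whichever has a matching timescale. The signals stand where the assemblers and strands stood, and the duration replaces trimming or temperature. Half a stride covers most or all of the vertical rise, but only the opening of the COP rises. A difference in the portion measured could be mistaken for a difference in how the signals respond to arm swing.

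Choose the second option. The rapid rise takes about 0.5–0.75 stride in vertical force, 1.5–2 strides in mediolateral COP, and longer in anteroposterior COP, even though that signal repeats every step. Extend each curve y until it levels off, and calculate R = max(y) − y(0). Fit between the first crossings of y(0) + 0.1R and y(0) + 0.9R. This gives consistency, although better reliability is unproven. Confirm by eye that each line spans the rapid rise, since the rule fails when a long, slow climb supplies most of the height.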